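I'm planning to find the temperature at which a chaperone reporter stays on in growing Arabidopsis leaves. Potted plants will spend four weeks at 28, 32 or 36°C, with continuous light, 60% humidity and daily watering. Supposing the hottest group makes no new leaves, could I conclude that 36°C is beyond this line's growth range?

Your series turns one dial but changes two conditions. At a fixed relative humidity, hotter air pulls harder on any wet surface, so injury from drying can pass for injury from heat. Here the leaves will probably lose water faster than the roots deliver it, however wet the pots. You could set the limit about 4°C too low and abandon a usable treatment, so that conclusion wouldn't follow.

For weeks above about 32°C, potted Arabidopsis needs at least 80% humidity, which lets wild type grow vegetatively at 36°C. That threshold rests on limited experience, so pilot it. Confirm it with a logger at plant height while the chamber is hot, and maintain it for all four weeks. If growth still fails, compare humidities at 36°C before blaming the line.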